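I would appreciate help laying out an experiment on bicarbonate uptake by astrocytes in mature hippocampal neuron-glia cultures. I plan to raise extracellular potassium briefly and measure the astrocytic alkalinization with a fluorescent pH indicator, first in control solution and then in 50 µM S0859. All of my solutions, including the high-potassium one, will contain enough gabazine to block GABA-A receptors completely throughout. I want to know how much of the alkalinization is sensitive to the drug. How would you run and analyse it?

Build the experiment around paired potassium challenges in the same cells, with vehicle coverslips run on the same schedule. That ordinary comparison will answer your question.

There are cultures in which I would advise against it. At 50 µM, S0859 blocks GABA-A responses in mature hippocampal neurons, and even a glial measurement can be affected when nearby neurons lose their inhibition. In your design, gabazine has already removed that signalling before the first challenge and keeps it absent. S0859 has none left to take away, so you do not need to test agonist responses or give up the drug.

I would proceed in this order.

1. Load the indicator and let the cells settle in your gabazine-containing bicarbonate solution until the signal is steady. Keep temperature and gassing constant, since both affect pH.
2. Outline the astrocytes before seeing their responses, avoiding places where neuronal cell bodies overlap them.
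3. Give the first potassium challenge and allow pH to return to baseline.
4. Switch to S0859, wait for a stable baseline, and repeat the identical challenge. Note any change in resting pH, because the starting value can affect the response.
5. On interleaved coverslips, give the second challenge in matched vehicle. This shows how much the response changes through time and repetition alone.
6. Calibrate the indicator, subtract background, and measure the initial rate of alkalinization for each challenge.
7. Divide the second rate by the first for each cell, then average within coverslips. Repeat across independent cultures, and do not count neighbouring cells as independent replicates.
8. Calculate the drug-sensitive fraction as one minus the mean ratio in S0859 divided by the mean ratio in vehicle, and give a confidence interval.

Report that figure as the S0859-sensitive part of the potassium-evoked alkalinization, and list the composition of your solutions in the methods. You can start with the design you have.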